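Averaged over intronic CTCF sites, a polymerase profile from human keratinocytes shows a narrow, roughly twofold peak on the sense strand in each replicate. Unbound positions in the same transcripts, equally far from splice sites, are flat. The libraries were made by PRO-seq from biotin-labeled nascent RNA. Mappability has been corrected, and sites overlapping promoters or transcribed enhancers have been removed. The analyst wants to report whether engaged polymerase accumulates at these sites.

Fragmented chromatin can yield extra DNA at accessible sites, enough to raise a ChIP-seq average two- to threefold without extra protein. Such profiles need dividing by matched input at test and control sites, followed by independent confirmation.

These reads, however, come from nascent RNA. They do not depend on recovering sheared DNA, so input chromatin has nothing to correct. Proceed with the usual comparison of sense-strand density at bound and matched unbound positions across replicates. Report the reproducible peak as an accumulation of engaged polymerase, consistent with pausing.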